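A frameshift in the integrase of the yeast retrotransposon Tf1 removes the whole protein. Intended just to prevent integration, it also withdraws the protein's help with recombination, and so sets too low a baseline for that process.

Deleting the adhesin gene FLO11 makes yeast colonies smooth, but also alters many genes, possibly by feedback, inflating the apparent effect of shape. Both controls carry an extra defect.

**Exercise**

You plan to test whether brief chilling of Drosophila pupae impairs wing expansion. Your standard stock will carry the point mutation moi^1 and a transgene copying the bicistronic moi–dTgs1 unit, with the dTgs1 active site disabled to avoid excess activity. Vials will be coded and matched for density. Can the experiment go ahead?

**Solution**

The design counts one loss per mutation, yet functions that share machinery often fall together. Here Moi corresponds to integration or colony shape, and dTgs1 to the overlooked extra. For reasons not established, moi^1 cuts dTgs1 by about half, and an inactive replacement leaves roughly one adult in six with faulty wings. That background could obscure mild chilling injury.

A healthy stock needs both genes working, even though the mutation is assigned to one. Keep them intact and naturally arranged behind a tubulin promoter, verify dTgs1 by replicated blots, and score all emerging adults. Address dosage directly by comparing zero, one and two transgene copies in wild type, with matched insertion-site controls.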